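A green reporter that lights up the zebrafish heart's pacemaker also labels cells of the heart's outer covering. In one double mutant, those cells gather in the atrial wall, and a heart lacking its pacemaker seems to have an enlarged one.

Likewise, an antibody against Ly6G is used to remove mouse neutrophils, but in allergic lungs many eosinophils bear Ly6G. They can vanish too, probably by direct depletion, and neutrophils get the credit for their effects. Both markers, taken into new conditions, include cells that nobody meant to include.

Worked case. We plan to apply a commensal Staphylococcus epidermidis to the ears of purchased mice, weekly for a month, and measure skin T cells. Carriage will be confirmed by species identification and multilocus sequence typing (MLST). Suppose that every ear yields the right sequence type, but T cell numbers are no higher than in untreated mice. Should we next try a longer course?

The sequence type corresponds to the reporter or antibody, and native staphylococci to the unintended cells. If natives share it, carriage will be overstated, and a strain that never settled could be dismissed as inert. Fortunately, residents can be sought before any treatment.

For S. epidermidis this is a suspicion. For S. aureus it is known: commercial mice can carry residents of the inoculum's MLST type, including ST8, and yield only those, so failed colonization appears wholly successful. Before lengthening the course, therefore, culture the untreated mice and compare several colonies per treated ear with the stock by genome sequencing. In the repeat, screen each shipment before application, save its isolates, exclude cages with carriers, and report only confirmed carriage.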